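Read hastily, abundant hormone RNA in placental cells selected for HLA-G would all be credited to the intended cells, extravillous trophoblasts. But large fragments of the placenta's covering come through too, weakly stained and possibly just trapped. My note from this reading is that one marker can admit unexpected material, which becomes invisible after lysis.

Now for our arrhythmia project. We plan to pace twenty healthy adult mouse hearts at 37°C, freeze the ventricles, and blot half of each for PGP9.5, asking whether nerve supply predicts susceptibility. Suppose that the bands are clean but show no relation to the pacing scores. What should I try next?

I would likewise have one identifier and a lysate, in which any unrecognised contributor can drown out the intended one. Nerves are my trophoblasts and myocytes my bulky fragments, so I might discard a real association.

In the heart, this isn't carryover that better handling could remove. Cardiomyocytes themselves make PGP9.5, perhaps 70–85% of the healthy mouse total, so these bands can't rank hearts by innervation, whether or not they correlate.

I'd turn to the frozen halves, cryosectioning and post-fixing one to check fibre preservation. Then I'd stain PGP9.5 with troponin T and tyrosine hydroxylase, and plot the density of fibres outside myocytes against pacing score. Failing that, I'd blot tyrosine hydroxylase against total protein, calling it only sympathetic marker abundance.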